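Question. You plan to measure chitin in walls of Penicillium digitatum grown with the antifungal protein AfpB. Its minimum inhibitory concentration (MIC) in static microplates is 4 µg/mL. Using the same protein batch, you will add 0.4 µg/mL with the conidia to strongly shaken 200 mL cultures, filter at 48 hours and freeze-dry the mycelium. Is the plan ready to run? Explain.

Model answer. Variation between protein preparations is the obvious concern, but one batch serves throughout.

The weakness is that the dose is justified by one kind of culture and used in another. An MIC describes an inhibitor under particular conditions, and when mixing, aeration and volume change together, a fraction of it need not remain a mild treatment.

Here the move is from still wells to shaken flasks, where AfpB happens to be far more potent against this fungus, for unknown reasons. A tenth of the MIC should leave no walls to analyse.

The plan is therefore not ready. Added at inoculation, about MIC/60 can abolish growth in flasks, and MIC/130 can remove about 95% of the biomass. First run a pilot with the final vessel, volume, shaking, medium, inoculum and harvest time. Use twofold steps from MIC/16 to MIC/1,000 with an untreated control, extending the range until it brackets partial growth. Weigh the mycelium, and choose a dose that inhibits reproducibly while leaving enough material. Divide the mass needed for the chitin assay by that dose's yield, and round up to get the flasks per replicate.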